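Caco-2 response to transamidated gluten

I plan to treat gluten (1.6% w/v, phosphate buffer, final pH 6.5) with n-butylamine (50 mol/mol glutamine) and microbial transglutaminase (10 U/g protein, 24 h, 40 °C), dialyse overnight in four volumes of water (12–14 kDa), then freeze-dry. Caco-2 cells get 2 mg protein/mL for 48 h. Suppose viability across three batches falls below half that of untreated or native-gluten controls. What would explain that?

Leftover butylamine is the likeliest cause, so the result would not show that transamidated gluten is toxic.

Your mixture contains roughly 40 mM glutamine residues, and hence about 2 M amine. One dialysis against four volumes lowers that only fivefold, to around 0.4 M. Although free butylamine is volatile, at pH 6.5 it is a butylammonium salt and largely survives freeze-drying. At 2 mg protein/mL, the cells would receive roughly 50 mM, enough to disrupt lysosomes, raise osmolality and plausibly halve viability over 48 hours.

Dialyse against several changes of about 100 volumes, measure residual amine, and retest alongside an identically processed control containing gluten and amine without enzyme.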